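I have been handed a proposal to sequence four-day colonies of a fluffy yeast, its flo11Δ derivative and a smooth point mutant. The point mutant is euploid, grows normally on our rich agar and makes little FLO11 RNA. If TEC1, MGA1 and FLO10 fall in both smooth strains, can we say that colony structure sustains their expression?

The inference treats a lost protein as one lost function. When an alteration breaks two things, the one we had in mind looks more necessary than it is. I remember that a mutation against self-association of the RNA exporter Rev also upsets its nuclear localisation, exaggerating the need for self-association.

Both my strains lose Flo11 along with structure. Deleting FLO11 lowers these three genes among many others, probably through feedback, so I could be inventing a response to architecture.

Overlap with flo11Δ alone won't support the claim, especially as smooth colonies can have nearly normal expression. I will request two cis3Δ isolates, confirmed to be smooth with FLO11 largely preserved. If the three genes fall similarly there, structure remains a candidate. If they hold steady, I will report a probable response to reduced Flo11.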